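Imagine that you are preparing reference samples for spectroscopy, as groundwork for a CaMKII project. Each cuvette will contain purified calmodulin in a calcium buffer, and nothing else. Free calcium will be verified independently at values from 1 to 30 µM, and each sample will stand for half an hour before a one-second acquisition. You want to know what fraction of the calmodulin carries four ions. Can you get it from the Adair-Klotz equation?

You can. Micromolar calcium and a one-second measurement may remind you of a real difficulty, so let's recall where that arises. Give calmodulin and monomeric CaMKII a limited dose of calcium and ask about phosphorylation a second later. A model that lets only equilibrium, fully loaded calmodulin bind can then predict about a hundred times more than one that follows the lobes in time.

Now look at our cuvettes. There is no kinase in them, we know the free calcium, and binding has had half an hour to settle. The one second is merely how long we look. Calmodulin alone at equilibrium is exactly what the equation describes.

So call free calcium x, and take the four stepwise association constants, K1 to K4, for your buffer and temperature. Write five terms: 1, K1·x, K1·K2·x², K1·K2·K3·x³ and K1·K2·K3·K4·x⁴. They give the relative amounts carrying zero through four ions. Divide the last by the sum of all five, and use that fraction for each cuvette.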